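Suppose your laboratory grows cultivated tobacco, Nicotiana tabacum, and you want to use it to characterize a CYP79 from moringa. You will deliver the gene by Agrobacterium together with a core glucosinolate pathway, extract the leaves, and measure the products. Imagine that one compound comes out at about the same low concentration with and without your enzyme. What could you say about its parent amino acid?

Most of you want to take one number from the other and say the enzyme doesn't use it. That assumes the background stays put. In the related Nicotiana benthamiana, it doesn't: adding an active CYP79 with a different substrate can make a background glucosinolate disappear, possibly through competition. Two equal readings can therefore have completely different sources, the plant in one tube and your enzyme in the other. We don't know whether cultivated tobacco does the same, but leaving your numbers unsubtracted is free, so leave them that way.

Here is how you set it up. Beside your candidate, infiltrate a mix lacking any CYP79, and another containing a working CYP79 that doesn't accept the amino acid of interest. For phenylalanine, CYP79D2 will serve. That treatment lets you see whether the background falls in your host. Hold the downstream strains and their doses constant, and measure all the products in both controls, with enough sensitivity to see far beneath the background.

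Choose the partner genes deliberately, because they affect yield. Trying both the aliphatic and aromatic core pathways may reveal more products. If you want chain elongation genes, give them their own treatment.

Now for the arithmetic. Write M for the candidate's mean and B for the mean without a CYP79. A significant excess tells you that adding the enzyme raises the product, since losing background can only pull a reading down. When the excess is enormous, or the control has none of the compound, subtract as you normally would. Otherwise, the enzyme's contribution lies between max(0, M − B) and M, setting aside sampling error and assuming it doesn't raise the host's output.

For our imagined compound, that means anything from none of the signal to all of it. So you print the measured value beside both controls, state the pathway, and call the substrate unresolved. Then, if that amino acid matters to you, try giving it alone to microsomes and looking for the oxime.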